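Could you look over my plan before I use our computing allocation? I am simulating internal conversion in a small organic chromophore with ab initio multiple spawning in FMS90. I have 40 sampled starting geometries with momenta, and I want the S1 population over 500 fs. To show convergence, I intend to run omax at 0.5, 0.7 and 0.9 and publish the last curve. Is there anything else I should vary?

Please change that series, because it does not approach a complete basis. Increasing omax relaxes the duplicate check, |S(child, existing)| < omax, applied after the child is propagated back to where spawning mode began. It simultaneously tightens |S(parent, child)| > omax at the spawning point. Your 0.9 run could therefore discard useful children and decay too slowly while conserving energy beautifully. Going down to 0.1 can do similar damage through the duplicate check.

Here is what I would do instead.

1. Publish the 0.5 curve, and keep extreme settings out of your error bars.
2. Rerun the same geometries and momenta at 0.4 and 0.6. That window rests on few systems, so verify it for yours. If the curves separate, tally the accepted spawns and the rejections under each condition.
3. Spend your convergence budget on csthresh, which does converge downward and can shift populations much more. Inspect the couplings in a few low-threshold pilots, and trigger spawning as each peak begins.
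4. Use standard widths and a poptospawn no greater than 0.01, so that lightly populated functions can still spawn.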